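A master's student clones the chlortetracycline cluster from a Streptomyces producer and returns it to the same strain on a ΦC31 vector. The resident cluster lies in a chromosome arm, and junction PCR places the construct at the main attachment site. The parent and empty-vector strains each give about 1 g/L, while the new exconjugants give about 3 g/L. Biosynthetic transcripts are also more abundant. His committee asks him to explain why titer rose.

**1. Do these data show that gene dosage was limiting?**

No. He added a copy, but he also placed the cluster in the chromosome core. Either change could increase transcripts and titer. The empty vector accounts only for the backbone and disruption of the site.

**2. Which experiment separates the explanations?**

He needs a strain whose only cluster is at the attachment site. He should remove the resident cluster, including any regulatory and resistance genes the construct carries, and confirm loss of production. He then integrates the same construct, verifies a single copy, and ferments several independent clones of every type together.

**3. How should he read the outcome?**

Let E, R and D be the empty-vector, relocated and two-copy titers. R − E measures relocation, and D − R measures also having the native copy. An R near 1 g/L supports dosage. An R near 3 g/L means relocation suffices, although precursors might cap both strains. Values between suggest both contribute. Findings are sparse and differ among labs, so he must measure R in this background.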